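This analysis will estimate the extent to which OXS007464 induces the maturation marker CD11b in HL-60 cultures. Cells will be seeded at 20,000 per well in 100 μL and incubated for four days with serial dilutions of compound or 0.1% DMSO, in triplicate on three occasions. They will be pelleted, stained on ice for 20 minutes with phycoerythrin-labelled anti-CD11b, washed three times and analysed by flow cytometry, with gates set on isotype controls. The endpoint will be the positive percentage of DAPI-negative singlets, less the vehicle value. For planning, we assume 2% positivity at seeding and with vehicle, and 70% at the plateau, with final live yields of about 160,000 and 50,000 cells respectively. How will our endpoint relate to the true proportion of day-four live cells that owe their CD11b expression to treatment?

I'll follow the positive cells from seeding onward. Each well starts with about 400 of them, and at the plateau it ends with 70% of 50,000, or 35,000. Since treatment cuts the live yield to about a third, I wonder whether it could merely be enriching cells that would have been positive anyway.

Vehicle wells finish with 2% of 160,000, or 3,200 positives. If all of those arose and survived under treatment too, with the entire loss falling on negative cells, they would make up 6.4% of the treated well. To supply all 35,000, the original 400 would have to expand nearly ninetyfold while the vehicle culture expands only eightfold, which is implausible for maturing cells. So enrichment can account for only a few points. The treatment-dependent share would be about 64% in that generous case, and at most 70% if none of the background positives remained.

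Next the cells must leave the well and survive pelleting and three washes. Losses shared equally by positives and negatives cancel in a percentage, but maturing HL-60 cells can become adherent and be left behind. Even losing a fifth of the positives selectively would only turn 70% into about 65%, and I can check the harvested wells under a microscope.

At staining, maturation can increase Fc receptor binding and autofluorescence. Isotype gates set on correspondingly treated cells cover most of that, while DAPI removes the sticky dead cells, so I see little room for a large false signal.

I therefore expect the endpoint, 70 minus 2 or 68 percentage points, to approximate the true proportion well, which is roughly 64–70% on these assumptions. Selective survival could make it about four points too high at worst. It describes the cells alive on day four, and does not tell me what fraction of those originally seeded were converted.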